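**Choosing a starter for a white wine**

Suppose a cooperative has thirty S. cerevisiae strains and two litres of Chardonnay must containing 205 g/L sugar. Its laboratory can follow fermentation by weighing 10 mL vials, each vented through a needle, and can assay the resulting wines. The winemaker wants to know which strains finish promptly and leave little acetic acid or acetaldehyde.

The customary choice is to shake the vials for uniformity, but at this scale shaking increases variation between replicates, probably through oxygen uptake. It also changes the wine. With 5 mL, expect faster fermentation and usually less acetic acid. With 3 mL, expect acetic acid and acetaldehyde far above cellar values. Either fill can reproduce the mean CO2 curve of a larger shaken vessel, so such agreement cannot validate the chemistry.

Use 5 mL and keep the vials stationary. Inoculate sterile-filtered must at 2 × 10⁶ viable cells/mL, fit tight caps with 26G needles and hold at 24 °C. Weigh two or three times daily, and compare products once sugar is below 1.5 g/L.

This advice rests on limited evidence, and laboratories disagree. Verify it with about four strains and six replicates per candidate condition. For every trait, compute 100 × standard deviation / mean within strains, then average across strains. Total these values separately for kinetics and metabolites, and choose the lowest. Suspect aeration if strains generally exceed both 80 mg/L acetaldehyde and 0.6 g/L acetic acid.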